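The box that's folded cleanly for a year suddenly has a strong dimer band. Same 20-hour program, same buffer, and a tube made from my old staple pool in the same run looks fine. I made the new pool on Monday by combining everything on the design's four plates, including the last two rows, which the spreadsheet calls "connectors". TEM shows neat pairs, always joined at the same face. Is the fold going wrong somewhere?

Your fold is almost certainly fine, and the connectors are probably doing what they were designed to do: joining two boxes at a particular face. Staples with that name usually bridge two copies or provide sticky or stacking ends. Neat pairs with a consistent interface fit that well, and the clean result from your old pool clears the cycler, buffer and scaffold.

I'd remake the pool without them and confirm it in one run:

1. Check those two rows against the design file and, if you have it, the old pooling record. See whether they extend from the face that pairs up in TEM, and whether the plates also contain alternative, passivated staples for the same positions.
2. Make a core pool without the connectors, including any passivated versions, and keep the connectors in their own tube. Adjust the volume so that each staple stays at its usual concentration.
3. Fold four tubes with your normal program: the old pool, Monday's pool, the new core pool, and the core pool plus connectors. Run them side by side.

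If dimers appear only in the two tubes containing connectors, you have your answer. If the core pool still dimerises, the next suspect is blunt-end stacking from end staples that the old pool omitted or replaced with poly-T versions. Leave out the end staples on that face, or swap in ones with four or five thymines. Stacked pairs tend to separate when you lower the magnesium to around 5 mM, whereas base-paired ones usually persist. Failing that, repool from the plates with a checklist, because a missed staple can leave exposed scaffold that links boxes.

For anything urgent, use the old pool or cut the monomer band from a gel, bearing in mind that those monomers may pair up again. Save enough old pool to serve as a reference, and label Monday's "with connectors", since it will be handy if you ever want dimers.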